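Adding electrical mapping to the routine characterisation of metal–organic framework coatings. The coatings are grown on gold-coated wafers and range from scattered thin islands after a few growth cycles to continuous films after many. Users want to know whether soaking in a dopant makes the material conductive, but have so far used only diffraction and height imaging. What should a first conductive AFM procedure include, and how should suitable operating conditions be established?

Build the first procedure around continuous films, comparing undoped, solvent-soaked and dopant-soaked pieces of one wafer. Thin islands can appear conductive through tip contact with gold or through leakage, which can reach heights of roughly 20 nm, far beyond tunnelling range. Begin with films about 50 to 100 nm thick.

- Rinse and dry all pieces identically, measure under dry nitrogen, and repeat diffraction after soaking. Include dopant-soaked bare gold to reveal residue effects.
- Clamp a contact to exposed gold. Verify the electronics with a known resistor, record the retracted noise, and check the probe on clean gold between samples.
- Start with a conductive lever of about 0.2 N/m, preferably in force-curve mapping mode. On a spare area, increase the load from about 1 to 10 nN and choose the lowest giving repeatable current without damage on reimaging.
- Begin at ±0.1 V and increase towards ±1 V with a current limit near 10 nA, staying below any irreversible change. Establish this on both doped and undoped films, then fix common settings.
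- Before interpreting islands, measure your own leakage limit, since it is only a few nanometres on some setups. Using the same substrate and settings, find the height above which insulating reference particles fall to noise while gold ones still conduct. Report current below that height as inconclusive.
- Collect three maps and about 30 curves per piece, ideally across three preparations. Report thickness, median conductance and detection limit.

Convincing doping raises current across the film, with resistance increasing with thickness. Isolated hot spots suggest pinholes, while strong hysteresis or decay suggests ionic motion. For actual conductivity values, or films too fragile to map, grow the coating on interdigitated electrodes.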